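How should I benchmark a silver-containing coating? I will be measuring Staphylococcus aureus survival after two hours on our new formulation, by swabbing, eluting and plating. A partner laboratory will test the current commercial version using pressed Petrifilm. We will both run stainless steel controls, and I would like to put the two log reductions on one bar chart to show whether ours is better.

That chart could credit your formulation with an advantage that really belongs to your swab. On copper, for some S. aureus strains at least, swab counts usually fall several hundred-fold below pressed-film counts, enough to move the apparent kill by logs. That is not an established fact for silver, but it is good reason to plan for a similar difference.

Your steel controls won't expose it. At high counts the two techniques give almost the same answer on steel, even when they diverge on copper. A correction factor is also a poor bet, since on copper the ratio is unstable even for one product.

Have each laboratory test both coatings. Spread 100 µL of inoculum on separate 20 cm² areas of each coating and of steel, and sample them all at two hours. Calculate log10(steel count/coating count) within each method, showing zeros as below detection. Don't average across methods.

Draw one panel for swabs and another for films, and claim a general improvement only if your formulation leads in both.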